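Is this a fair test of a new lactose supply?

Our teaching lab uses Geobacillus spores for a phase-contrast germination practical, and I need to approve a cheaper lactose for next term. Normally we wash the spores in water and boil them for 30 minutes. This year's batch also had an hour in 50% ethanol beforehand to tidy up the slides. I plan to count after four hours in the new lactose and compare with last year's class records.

A quick comparison could make you reject perfectly good lactose. Last year's spores had one activation, while this year's had ethanol and then boiling. Although each works alone, that sequence can leave almost every spore bright in buffered sugar, whichever bottle it came from.

Prepare a four-day crop at 55 °C, as older spores can stop responding to lactose. Then pick one route. You can return to water washing, 30 minutes at 100 °C and cooling on ice. Alternatively, use 50% ethanol for an hour at 25 °C, rinse four times with water and skip the boil.

From that one suspension, set up old lactose and new lactose at equal concentrations, plain buffer, and 100 mM glucose as a positive control. Keep them at 55 °C and tally grey plus dark spores among 100–150, at the outset and four hours later. Judge the new supply only if the old one works.

Not many strains have been checked for this behavior. To see it in yours, compare untreated, singly treated and doubly treated portions in glucose.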